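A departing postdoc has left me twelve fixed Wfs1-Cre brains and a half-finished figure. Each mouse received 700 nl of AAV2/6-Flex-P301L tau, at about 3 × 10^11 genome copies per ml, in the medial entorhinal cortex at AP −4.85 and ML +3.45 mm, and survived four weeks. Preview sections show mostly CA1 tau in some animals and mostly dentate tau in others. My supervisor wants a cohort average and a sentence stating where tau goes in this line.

Mixed patterns like these can arise when injections land at different depths. At DV −3.3 mm, tau reaches CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum, largely sparing the dentate. At −3.7 mm, it reaches the dentate and labels CA1 more weakly. The deeper Wfs1 population may include stellate cells that join the perforant path, though that is unproven. So I cannot infer the destination from genotype or dismiss the dentate animals as Cre failures, and one average could hide both patterns.

Placement comes first. I will retrieve the recorded depths and map each injection's center and ventral extent. Since I have seen the previews, a colleague will classify the sites from images with the hippocampus hidden. Dorsal and ventral animals will get separate panels.

I also need a calibration in our own mice, because the evidence supports only a direction of change, without an exact ratio or border. I will inject a Cre-dependent reporter at each depth, matching age, volume and serotype, and co-stain for Wfs1 and reelin. Then I can see whether terminals occupy CA1 stratum lacunosum or the dentate molecular layer.

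For the figure, I will use serial sagittal sections spanning roughly 0.9 to 3.2 mm lateral. A soma counts if its human tau signal is at least double that of negative neurons in the same image. Each animal's score is its CA1 count divided by CA1 area, minus its dentate count divided by dentate area. Dorsal scores should be positive, and I tentatively expect ventral ones to be negative.

Before calling this transfer, I want one-week brains showing tau largely restricted to entorhinal neurons. I also want in situ hybridization for transgene RNA, since CA1 expresses Wfs1 and stray virus could produce tau locally. Dentate cells lack Wfs1, so their somatic tau favors transfer. My summary sentence will give the destination for each placement.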